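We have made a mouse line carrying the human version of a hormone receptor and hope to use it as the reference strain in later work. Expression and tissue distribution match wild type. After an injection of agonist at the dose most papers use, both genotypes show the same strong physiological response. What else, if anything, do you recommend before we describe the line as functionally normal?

You have shown that the receptor works, but its sensitivity is still untested. Published doses are picked for strong effects, and enough agonist brings a weakly sensitive receptor to the same ceiling as a normal one.

Use a ligand that mice themselves produce. Titrate it in wild-type littermates in three- to fivefold steps, and identify the smallest amount that acts reliably. Then compare genotypes with vehicle, that amount and about five times more of the same ligand, testing the genotype-by-dose interaction.

Getting the small dose right matters most, because the window can be narrow. For humanized MC4R, expect intracerebroventricular α-MSH to expose a feeding deficit near 40 pmol yet conceal it near 200 pmol, well below the customary nanomole. Those figures have limited support, and your receptor needs its own titration.

If the knock-ins lag only at the small dose, they are less sensitive. If they fail at both, try a potent synthetic agonist and examine trafficking. If both doses produce maximal effects in both genotypes, step down again before calling the line normal.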